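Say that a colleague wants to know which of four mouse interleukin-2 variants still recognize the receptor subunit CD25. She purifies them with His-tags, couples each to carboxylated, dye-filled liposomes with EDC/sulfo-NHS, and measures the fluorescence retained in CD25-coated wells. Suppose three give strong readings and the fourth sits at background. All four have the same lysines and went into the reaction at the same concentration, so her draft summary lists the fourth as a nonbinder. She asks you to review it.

Calling the fourth variant a nonbinder could blame the mutation for something the coupling did. With a viral receptor-binding domain on anionic liposomes, this chemistry can silence a functional variant while sparing a close relative with identical lysines. Whether interleukin-2 behaves that way is unknown, so the summary needs one more measurement.

She should run dilution series of the uncoupled fourth variant and one good binder on CD25-coated wells, detect both through the His-tag, and include wells with blocker alone.

If the fourth fails there too, she should examine its folding and aggregation and try a fresh preparation before reporting lost binding.

If both bind, coupling is the suspect, and the first thing to try is the same C-terminal Avi-tag on all four variants. She would biotinylate them with BirA, remove free biotin, confirm labeling by a neutravidin gel shift, and load equal amounts onto portions of one streptavidin-liposome batch, titrating to find a good loading. For now, she should mark the fourth variant as unresolved and set up the ELISA.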